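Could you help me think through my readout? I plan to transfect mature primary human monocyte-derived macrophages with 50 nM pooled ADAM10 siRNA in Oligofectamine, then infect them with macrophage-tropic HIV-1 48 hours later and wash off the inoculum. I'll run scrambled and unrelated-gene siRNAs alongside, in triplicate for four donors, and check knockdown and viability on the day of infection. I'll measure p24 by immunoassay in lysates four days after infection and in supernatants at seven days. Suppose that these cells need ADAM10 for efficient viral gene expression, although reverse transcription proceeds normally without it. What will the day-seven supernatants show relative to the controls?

I'll start with the timing, because the last sample comes nine days after transfection and I wonder whether silencing will last that long. In a line that doubles daily, nine days would dilute the siRNA roughly 500-fold. Mature macrophages barely divide, so the main loss is slow turnover of loaded silencing complexes, and knockdown commonly lasts a week or more. To erase the effect, ADAM10 would have to return early enough for viral output to catch up. Partial recovery in the last few days would leave too little time, especially as the controls would already have been accumulating p24 and spreading infection.

At the other end, I need existing ADAM10 protein to have decayed by the time it matters. Some may remain at 48 hours, but you are checking knockdown then. Reverse transcription and integration in macrophages also take roughly another one to three days, so most viral gene expression begins around three to five days after transfection, when depletion should be well established.

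Could the controls plateau and let the knockdown cultures close the gap? With a replication cycle of roughly two to three days, a week allows only two or three rounds, and macrophage cultures usually keep increasing their output into the second week at ordinary inocula. The immunoassay is more likely to saturate than the culture, since its range is often tens to hundreds of pg/mL while supernatants can reach many ng/mL, but routine dilution handles that. Normal reverse transcription offers no rescue, because viral DNA yields p24 only when it is expressed.

I therefore expect clearly less p24 in the day-seven ADAM10 supernatants than in either the scrambled or unrelated-gene controls, which should resemble each other. A severalfold reduction is a reasonable rough expectation, depending on knockdown depth, with some residual production from incompletely silenced cells. The day-four lysates should point the same way.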